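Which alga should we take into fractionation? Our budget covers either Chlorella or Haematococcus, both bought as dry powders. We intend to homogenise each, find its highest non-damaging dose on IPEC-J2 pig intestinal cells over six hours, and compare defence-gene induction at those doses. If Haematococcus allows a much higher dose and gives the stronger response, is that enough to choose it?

No, because Chlorella could be handicapped by its preparation. Within eight-hour IPEC-J2 exposures, washing before disruption raises its tolerated dose by about one to three orders of magnitude, while Haematococcus barely benefits.

Take each powder at 10% w/v in isotonic medium, wash half twice by gentle centrifugation and restore the volume. Homogenise all portions identically in the cold. Compare extracts, retained washes and medium together for six hours, from 1% down to 0.0001% powder, refining where cells round or detach. Disregard gains that disappear after matching blank-subtracted protein. Then compare gene induction at half of each limit, and report both preparations.

*Follow-up: Can I count on washing, though? What if it doesn't help or kills the response?*

The improvement in tolerance is real in this system, but its size may depend on the lot, and your active compound could wash out. If tolerance is unchanged or the activity goes, use unwashed extract below its own limit. Fractionate whichever preparation gives the best response in healthy cells.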